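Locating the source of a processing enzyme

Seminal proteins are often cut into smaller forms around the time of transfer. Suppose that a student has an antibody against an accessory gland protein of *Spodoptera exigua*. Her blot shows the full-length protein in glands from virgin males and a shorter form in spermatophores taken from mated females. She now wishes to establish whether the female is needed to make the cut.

A dissected spermatophore has been exposed to both sexes and cannot settle this. She should gently part virgin pairs five minutes after coupling and remove the females. Although one might expect only a fragment, the male goes on to build a whole spermatophore externally. She should collect it on completion, snap-freeze it, extract with protease inhibitors and blot it beside her original samples. Cleavage can occur in such spermatophores, and finding the shorter form would implicate a male protease. Female traces from the brief coupling remain possible, so the evidence falls short of proof.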